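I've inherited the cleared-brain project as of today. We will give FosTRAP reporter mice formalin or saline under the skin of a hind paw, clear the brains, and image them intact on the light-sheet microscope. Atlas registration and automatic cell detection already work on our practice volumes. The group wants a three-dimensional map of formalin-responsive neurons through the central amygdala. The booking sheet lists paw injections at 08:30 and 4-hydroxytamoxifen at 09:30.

No microscope can tell me whether a cell turned red from formalin or from handling and puncture. Both activate this nucleus, and dosing at 09:30 would capture both. I'll pencil in 13:30, because the needle's contribution should linger at two hours but mostly vanish by five, while formalin activity continues. That timing isn't firmly established, so I'll first image both treatments at both delays, plus mice given only 4-hydroxytamoxifen. I want the delay where saline looks like that baseline and formalin stays high, even if the map is sparser.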